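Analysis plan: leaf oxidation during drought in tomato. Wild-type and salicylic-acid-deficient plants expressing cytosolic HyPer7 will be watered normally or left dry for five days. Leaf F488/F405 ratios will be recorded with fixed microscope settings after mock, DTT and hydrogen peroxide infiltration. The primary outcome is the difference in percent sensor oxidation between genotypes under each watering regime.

Accept DTT as a group's minimum only if it lowers the ratio below mock at three minutes. DTT can oxidise HyPer7 in redox-altered leaves, making that group's oxidation look falsely low; whether tomato does this needs checking. Where DTT fails, use cytosol-targeted ascorbate peroxidase without DTT, verified to lower the ratio against an enzyme-free control. Compute 100 × (R − Rmin)/(Rmax − Rmin), taking Rmax from saturating peroxide without added enzyme. If neither minimum holds, apply wild-type endpoints to all groups and label them so, or, if maxima differ, express ratios relative to wild-type mock.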